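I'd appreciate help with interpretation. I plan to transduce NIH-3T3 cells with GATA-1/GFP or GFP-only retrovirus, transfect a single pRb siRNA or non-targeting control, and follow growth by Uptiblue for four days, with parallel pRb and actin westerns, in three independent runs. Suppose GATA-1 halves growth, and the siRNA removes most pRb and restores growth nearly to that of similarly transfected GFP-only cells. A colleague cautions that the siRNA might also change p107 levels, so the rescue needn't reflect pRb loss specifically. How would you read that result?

Your colleague's concern could work in two ways. First, p107 may change because pRb is gone. Its gene is E2F-responsive, so pRb loss tends to raise it. That would be a consequence of the intended knockdown, and since p107 restrains proliferation, it would usually weaken your rescue.

Alternatively, the siRNA could silence p107 directly. To overturn your reading, it would have to lower p107 substantially, and p107 would have to carry much of the GATA-1 effect while the large, confirmed loss of pRb contributed little. The two genes are related, but their nucleotide sequences differ enough that an ordinary pRb siRNA is unlikely to cleave both. A sequence comparison and a p107 blot on your existing lysates would check this cheaply. Seed-mediated effects on other transcripts remain possible with any single siRNA, but an accidental, nearly complete reversal is less likely than an effect through the intended target.

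I would also consider whether pRb knockdown simply speeds up all the cells, offsetting an unrelated GATA-1 effect. Your similarly transfected GFP-only cells address that. If GATA-1 halves growth with control siRNA but barely affects it when both populations receive pRb siRNA, the inhibition itself has been lost. This holds provided the faster wells have not reached confluence or exhausted the dye, which would compress the difference.

I would read the result as good evidence that GATA-1 needs pRb for most of its growth inhibition in NIH-3T3 cells. Report the ratio of GATA-1 to GFP-only growth under each siRNA. The p107 possibility doesn't change that reading, although a second, non-overlapping siRNA would strengthen it for publication. The experiment does not show that GATA-1 binds pRb directly, or that p107 has no supporting role.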